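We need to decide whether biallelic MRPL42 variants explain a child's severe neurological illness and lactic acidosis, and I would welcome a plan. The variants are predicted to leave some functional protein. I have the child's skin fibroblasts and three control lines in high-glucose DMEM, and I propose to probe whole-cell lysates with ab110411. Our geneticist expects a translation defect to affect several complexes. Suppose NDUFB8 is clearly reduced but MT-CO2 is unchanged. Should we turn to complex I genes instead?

That result would be no reason to abandon MRPL42. Skin fibroblasts with partial MRPL42 loss show a normal MT-CO2 band while complex IV activity, nuclear-encoded COX4 and many other subunits are low. Because MT-CO2 is the only complex IV protein your cocktail detects, the combined deficiency your geneticist expects would appear to involve complex I alone. This happens even in severe disease.

The most important change is to test complex IV in two further ways from the outset.

First, grow enough of all four lines for both lysates and a complex IV enzyme assay. Harvest them together so that the protein and activity results describe the same cultures.

Second, run duplicate gels from each lysate. Probe one membrane with the cocktail and the other for COX4. COX4 runs close to NDUFB8, so they need separate membranes unless you can detect them in separate channels.

Third, use a dilution series of control lysate to choose a load and exposure within the linear range. Stain both membranes for total protein and divide each band by its lane total. If COX4 is your usual mitochondrial loading control, drop it from that role, since it is reduced in this disorder.

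Fourth, divide the child's normalized MT-CO2 signal by the control mean, and do likewise for COX4. An MT-CO2 ratio near one beside a low COX4 ratio flags a loss that the cocktail has missed.

Fifth, measure complex IV activity in the child's cells and the controls. COX4 is still just one subunit, so the functional conclusion should rest on this assay.

If the cocktail result arrives first, tell your geneticist that complex IV is still an open question and that the band implies neither a wrong gene nor a mild defect. If COX4 and activity then prove low alongside NDUFB8, report a combined deficiency consistent with a mitoribosomal disorder and continue pursuing MRPL42.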